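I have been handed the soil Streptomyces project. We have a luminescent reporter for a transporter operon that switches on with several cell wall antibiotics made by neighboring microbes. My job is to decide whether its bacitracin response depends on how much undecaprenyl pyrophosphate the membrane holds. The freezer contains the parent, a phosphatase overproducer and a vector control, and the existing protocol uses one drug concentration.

I must replace the single concentration with full dose curves, both for bacitracin and for an inducer of the same sensor that binds something else. Complex formation scales roughly with drug times target at low occupancy, so real dependence should move only bacitracin's half-maximal dose, the EC50. The overproducer could lose half its light nonspecifically and still be perfectly viable, and our protocol would not tell the difference.

I also want a deletion of the principal phosphatase, plus its complement. Letting the lipid pile up may give me the clearest shift.

I will include untreated wells, stay below inhibitory doses and read light per biomass once it first steadies. After comparing raw maxima, I will scale each strain between its own extremes and fit y = 100/(1 + (EC50/dose)^h), with h as the slope. An extra sum-of-squares F test will compare common and individual EC50 values.

Other groups have had mixed success, and my lipid pool might not budge. I will check for reversal in the complement and try to measure the pool before trusting a negative result.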